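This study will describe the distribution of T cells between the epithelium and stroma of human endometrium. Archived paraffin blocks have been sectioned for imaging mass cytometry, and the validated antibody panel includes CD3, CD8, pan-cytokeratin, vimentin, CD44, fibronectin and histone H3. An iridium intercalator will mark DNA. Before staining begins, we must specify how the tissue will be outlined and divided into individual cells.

The obvious choice would be a general counterstain in a free channel, such as silver nitrate. We will omit it because, after iridium, even 10 µM silver can deposit flakes holding both metals. These could be segmented as nuclei, and excluding silver from the analysis would not remove their iridium.

Antibody-labeled sections will receive two Tris-buffered saline washes, ten minutes of intercalator, another five-minute buffer wash and a brief dip in doubly distilled water. They will dry overnight at room temperature.

The outline will be computed from pan-cytokeratin, vimentin, CD44 and fibronectin. Each will be normalized as (intensity − P0.5)/(P99.5 − P0.5), with P denoting that channel's percentiles, and clipped to the range zero to one. The mean of the channels that stain well will enter segmentation together with iridium.

For quality control, we will overlay iridium and histone H3, calculate the Pearson correlation of their per-cell means, and inspect any disagreement in the images. Our exclusion of silver rests on a practical observation whose magnitude and concentration dependence remain unknown.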